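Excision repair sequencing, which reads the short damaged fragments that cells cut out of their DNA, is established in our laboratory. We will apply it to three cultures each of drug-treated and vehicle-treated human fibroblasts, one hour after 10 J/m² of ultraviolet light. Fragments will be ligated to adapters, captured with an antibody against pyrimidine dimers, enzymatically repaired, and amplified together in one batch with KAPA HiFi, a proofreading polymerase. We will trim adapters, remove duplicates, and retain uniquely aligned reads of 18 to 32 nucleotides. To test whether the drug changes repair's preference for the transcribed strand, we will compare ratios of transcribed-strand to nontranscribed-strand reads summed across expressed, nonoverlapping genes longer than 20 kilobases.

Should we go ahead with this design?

Each retained read represents an excised fragment that survived in the cell, bound the antibody, and was successfully amplified and aligned. Strand ratios will reveal a change in repair preference provided those steps do not favor one strand differently in treated and control cultures.

Amplification deserves a close look. Cytosine within a pyrimidine dimer deaminates readily to uracil, which remains after the dimer is reversed, and standard KAPA HiFi copies uracil-containing templates poorly. Some cytosine-containing fragments could therefore drop out. That would matter for a comparison of dimer types, but thymine-thymine dimers are the largest class and are unaffected. Since the strands differ somewhat in composition, the loss could multiply their ratio by a modest factor. With the same genes and processing in both groups, that factor should largely cancel, as should antibody and ligation preferences.

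Excised fragments are also degraded, so their abundance at one hour reflects both production and removal. If the drug changed their lifetime, total yield could mislead. However, a general change would scale both strands together and leave the ratio intact. One hour is also early enough that most cyclobutane dimers remain, while transcription-coupled repair is already active, so there should be a clear preference to measure.

Could duplicate removal flatten that preference by discarding real, identical fragments from the busier strand? It could in a small, saturated target. Long expressed genes together span hundreds of megabases, with tens of millions of potential dimer sites and several possible fragment ends at each, so coincidences should be uncommon at ordinary depths.

Strand assignment looks secure too. Excluding overlapping genes removes the main ambiguity, long genes dilute antisense transcription near promoters, and the length window covers both intact and partly shortened excision products. Unique alignment excludes the same repetitive regions from both groups.

I see no flaw likely to distort the comparison, and I am fairly confident it will answer whether the drug changes strand preference. Proceed with the design as it stands.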